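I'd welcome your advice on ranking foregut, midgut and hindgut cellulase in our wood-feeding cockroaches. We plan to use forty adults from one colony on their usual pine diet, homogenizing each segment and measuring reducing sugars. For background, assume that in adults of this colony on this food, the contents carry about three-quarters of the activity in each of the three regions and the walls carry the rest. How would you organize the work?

Keep the simple preparation you propose. Whole segments give a misleading order when the share of activity in the lumen differs among regions. That happens in adult Odontotaenius disjunctus beetles, whose midgut contents hold only around a fifth of the segment's activity while the hindgut contents hold most of theirs. There, you have to slit the segments and compare what is inside.

In your cockroaches, the share is about three-quarters throughout, and that figure applies to the colony, life stage and diet you will be using. Every whole-segment reading will therefore be about four-thirds of its luminal value. Multiplying all three regions by the same factor preserves their order, whatever the enzymes on the wall are doing.

Weigh the animals, separate the regions without spilling them, and homogenize each in buffer at its own pH. Extract the solids as well as the liquid so that enzyme on wood particles is counted. Use the same incubation time and temperature for all samples, and rank the whole segments by cellulase activity per gram of insect.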